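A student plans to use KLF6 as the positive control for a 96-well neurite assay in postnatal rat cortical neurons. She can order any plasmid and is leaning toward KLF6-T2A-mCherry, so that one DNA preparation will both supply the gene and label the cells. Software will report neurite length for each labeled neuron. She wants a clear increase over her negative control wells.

**1. Will her preferred plasmid make a good positive control?**

It is a poor choice. Untagged KLF6 lengthens neurites in these cells by about a third, but the T2A-mCherry version has a weaker effect and can look inactive. She should expect most of the increase to disappear, although the evidence for that amount is slim. She could then mistake a sound assay for a failed one. Bright red cells would offer no assurance, because fluorescence does not demonstrate full KLF6 activity. The cause of the loss is unknown, including whether it involves the amount of protein or how well it functions.

**2. How should she set up the wells?**

Above all, she should express untagged, wildtype KLF6. A CMV vector is suitable, and no VP16 domain is required. She should label cells with a separate EGFP plasmid, using one part to four parts KLF6 plasmid, a ratio reported to give more than 90% co-expression. Negative control wells should receive an inert gene such as EBFP, with the same reporter, backbone and total DNA.

She should dissociate neurons at postnatal day 7, since the gain is clear at that age and not at day 3. After two to three days in culture, she should measure the green neurons and immunostain to confirm that their KLF6 is elevated.

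**3. What would justify moving to a single plasmid later?**

She would need to run it beside untagged KLF6 and the inert control, labeling cells as in routine use, and compare the two constructs directly. This also applies to IRES and reporter-first layouts, whose behavior is not established, and to designs that work for a related gene. If neither construct beats the control, she should check expression and the assay, because that outcome says nothing about linkage. Until a linked plasmid beats the control and matches untagged KLF6 with adequate precision, she should use two plasmids.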